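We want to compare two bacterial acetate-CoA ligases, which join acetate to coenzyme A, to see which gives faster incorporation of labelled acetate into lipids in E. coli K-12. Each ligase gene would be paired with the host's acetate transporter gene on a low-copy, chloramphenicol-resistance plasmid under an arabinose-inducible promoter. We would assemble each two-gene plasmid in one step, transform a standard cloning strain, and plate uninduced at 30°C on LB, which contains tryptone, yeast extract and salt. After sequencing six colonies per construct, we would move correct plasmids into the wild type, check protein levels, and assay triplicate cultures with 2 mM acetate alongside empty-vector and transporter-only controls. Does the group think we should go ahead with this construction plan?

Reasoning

Extra copies of a membrane transporter can burden E. coli, and an active ligase can drain ATP and coenzyme A, so the main construction question is whether these genes would be expressed enough during cloning to favour broken plasmids. The arabinose promoter is tight without inducer. Your LB has no added glucose to repress it further, but it has no added arabinose either, and low copy number and growth at 30°C both limit the effect of any leak. A trace of a native transporter and an ordinary metabolic enzyme should be well tolerated.

Could the medium turn that trace into trouble? Cells growing on tryptone and yeast extract encounter and release some acetate, but E. coli already imports and activates it, and the resulting acetyl-CoA has plenty of outlets. There is no dead-end product to accumulate, so I see little selection against correct clones. Six colonies should also be enough. Even if only half the assemblies were right, the chance of all six being wrong would be one in 64 for each construct.

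Further downstream, the wild type has its own acetate-CoA ligase, as well as the acetate kinase and phosphotransacetylase route, so some label will enter lipids without your enzymes. Your empty-vector control measures that background, and the transporter-only control shows what extra uptake adds. Checking protein levels then helps you distinguish a more effective ligase from a more abundant one. The host may restrain either enzyme by acetylation, or lipid synthesis may limit both, but you are asking which gives faster incorporation in K-12, so those effects are a legitimate part of the answer. At 2 mM, acetate is well above the half-saturating concentration for typical ligases of this kind, and well below levels that inhibit growth near neutral pH.

Yes, go ahead with the construction as planned. I think you are very likely to recover both plasmids intact and obtain an interpretable comparison.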